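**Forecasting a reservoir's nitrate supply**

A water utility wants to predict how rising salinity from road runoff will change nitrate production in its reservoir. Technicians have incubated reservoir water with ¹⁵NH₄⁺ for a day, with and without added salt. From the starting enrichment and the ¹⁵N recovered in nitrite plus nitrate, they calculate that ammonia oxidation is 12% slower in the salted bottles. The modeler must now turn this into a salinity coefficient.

The coefficient could really be zero. If salt speeds regeneration of unlabeled ammonium, the product carries less ¹⁵N even when oxidation is unchanged. Close replicates and straight time courses cannot exclude this.

Before fitting anything, repeat both treatments, measuring ammonium's ¹⁵N fraction at about four times, including zero. Calculate each rate as ¹⁵N accumulation per hour divided by that bottle's time-averaged fraction. Give the model a salinity penalty only if the difference survives. Until then, run the forecast with no penalty as well, and describe the existing rates as apparent.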